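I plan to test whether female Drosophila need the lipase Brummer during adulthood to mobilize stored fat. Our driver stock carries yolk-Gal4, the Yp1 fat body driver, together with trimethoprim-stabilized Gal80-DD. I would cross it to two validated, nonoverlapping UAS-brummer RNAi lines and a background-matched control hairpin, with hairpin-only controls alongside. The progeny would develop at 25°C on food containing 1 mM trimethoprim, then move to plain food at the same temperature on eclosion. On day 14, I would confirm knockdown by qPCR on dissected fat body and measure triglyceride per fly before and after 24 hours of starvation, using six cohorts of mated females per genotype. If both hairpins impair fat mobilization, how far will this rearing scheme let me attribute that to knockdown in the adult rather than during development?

The weak point in a drug-controlled Gal80 scheme is usually the pupal period. Your larvae will eat trimethoprim and stabilize Gal80, but pupae do not feed, so protection could fade during metamorphosis. With a driver active in larval or pupal fat body, that could allow knockdown before you ever moved the flies to plain food.

But think about which driver you have. Yolk-Gal4 follows Yp1 regulation and becomes active in the female fat body around the start of adult life, rising after eclosion. Even if Gal80 weakens in the pupa, there should be essentially no Gal4 for it to restrain through most of that period. Your timing rests mainly on the promoter, with Gal80 as a second barrier, so that worry largely falls away.

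The hairpins could also leak without Gal4, but your hairpin-only controls would show whether that alone impairs mobilization. Trimethoprim might affect larval microbes or nutrition, yet every genotype receives it, so it is a poor explanation for a defect confined to the knockdown flies. Temperature stays constant, and two nonoverlapping hairpins make an off-target effect unlikely. Residual drug may delay induction, but fourteen days should be ample, and your qPCR will show whether knockdown has occurred.

As for what the result means, the flies will have had reduced Brummer for much of their adult lives and may enter starvation fatter. Measuring triglyceride both before and after lets you distinguish larger starting stores from a smaller amount consumed. Your claim will cover adulthood as a whole, including the first days of maturation, rather than only the 24 hours of starvation, and adulthood is what you asked about.

If both hairpins impair mobilization and the controls behave normally, I would be quite confident in attributing that to knockdown in the adult female fat body. Go ahead with the rearing scheme as planned.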